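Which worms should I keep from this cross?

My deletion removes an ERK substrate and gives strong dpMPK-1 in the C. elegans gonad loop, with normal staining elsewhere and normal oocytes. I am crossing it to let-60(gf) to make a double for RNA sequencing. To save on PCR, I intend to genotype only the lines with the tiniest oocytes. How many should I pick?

Genotype lines regardless of oocyte size, or you may discard your doubles. A bright loop does not establish stronger signaling: removing rskn-1 produces one but suppresses activated Ras and enhances weak mpk-1. Ras makes oocytes small apparently by activating MPK-1 in early pachytene, where your mutant is unchanged. Your doubles could therefore look nearly normal.

Confirm both loci molecularly, compare doubles with singles at 20 and 25 °C, and test weak mpk-1 before sequencing. Any lip-1 reference also needs its regional staining and output checked, since labs report conflicting directions.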